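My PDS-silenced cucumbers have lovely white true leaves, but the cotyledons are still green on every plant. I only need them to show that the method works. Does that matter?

No, that's exactly what successful PDS silencing usually looks like. The cotyledons formed in the seed and had made their pigments before silencing got going. Knocking down PDS blocks new carotenoid synthesis, so bleaching shows mainly in tissue that develops afterwards. The virus also travels with the sugar flow towards young growth.

White true leaves are all the visual evidence you need, provided your empty-vector plants have stayed green, apart from any mild viral mottling. Photograph the two side by side now, under the same lighting, and record how many plants bleached out of the total inoculated and how many days it took. Do it soon, because heavily bleached plants stall and the white leaves eventually scorch. Leave the cotyledons on, since they're feeding the plant.

If this is going into a paper or thesis, freeze some white leaf and the equivalent leaf from empty-vector plants, from at least three plants each. You can then confirm the drop in PDS transcript by qRT-PCR, using primers outside the fragment in your vector. Keep cotyledons out of those samples, as they would dilute the knockdown.

Otherwise, go ahead with your real target under the same conditions. Include a few PDS plants in each batch, because their bleaching tells you when to sample and which leaves to take.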